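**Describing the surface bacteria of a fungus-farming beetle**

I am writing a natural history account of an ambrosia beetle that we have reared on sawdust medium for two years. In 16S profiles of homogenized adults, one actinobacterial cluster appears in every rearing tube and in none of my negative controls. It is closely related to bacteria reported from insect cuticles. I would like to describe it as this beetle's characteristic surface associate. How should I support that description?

Sequence surface tissue and guts separately from wild beetles preserved as you collect them, and base the description on those samples.

Your data leave open both where the bacterium came from and where it lives. Fungus-farming ants can acquire cuticular Actinobacteria in captivity that wild members of their species lack. Negative controls cannot reveal this, because the bacteria really are on the animal. Some of those ants also carry gut bacteria almost identical in 16S to the cuticular ones, so relatedness does not establish location. That evidence is limited and comes from ants, but you can check your beetle as follows.

1. Keep separate scores for your bacterium on the surface, your bacterium in the gut, and any surface Actinobacteria.
2. Open several independent wild galleries and immediately preserve both newly emerged and older adults, since loads may change with age.
3. Dissect the candidate cuticle region and the gut, and extract each directly. Culturing can make a rare strain seem important.
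4. Weigh faint signals against blanks and, if available, a known wild carrier. Do not insist on a majority of reads.
5. Check any published records for rearing time, tissue, detection method and replication. Reared or homogenized specimens alone leave the natural surface state unknown.
6. Call it present if wild cuticles are consistently positive, and absent if enough are negative. With no positives in n independent galleries, the 95% upper bound on prevalence is 1 − 0.05^(1/n), assuming reliable detection. Ten galleries give about 26%.
7. See whether the conclusion survives stricter evidence criteria, rarefied and unrarefied counts, and scoring sporadic carriage either way.
8. Rear beetles from the sampled galleries and retest their cuticles later. A bacterium that appears only after rearing was probably acquired in the laboratory.

Limit any claim of absence to the populations and body regions you examined.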